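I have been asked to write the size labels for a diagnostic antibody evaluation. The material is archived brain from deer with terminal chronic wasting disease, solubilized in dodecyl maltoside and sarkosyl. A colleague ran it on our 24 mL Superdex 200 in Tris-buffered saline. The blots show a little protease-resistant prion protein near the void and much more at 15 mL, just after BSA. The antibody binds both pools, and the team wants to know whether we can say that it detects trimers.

I cannot get "trimers" from that position. Large rodent prions can elute there, apparently sticking to the matrix until the sample's micelles, about 70 kDa, release them. Light scattering could simply measure those micelles. Results vary between labs, and deer material needs its own test.

What I need most is a size obtained without the column. I will run the load and both pools on sucrose velocity gradients beside monomer and size standards, including a gradient containing detergent. Matching sample density to the gradient top should prevent reaggregation at an interface. Real trimers will stay near the top.

I will also repeat the chromatography with both detergents in the buffer. Movement to about 9–13 mL would suggest adsorption.

For terminal disease, I expect mostly multimers of hundreds of kilodaltons to megadaltons. I would not assume that for early infection or material amplified in vitro, where small oligomers can predominate.

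If the methods conflict, I will report the sedimentation bound with source, stage and standards. Meanwhile, the tubes get elution volumes and "size undetermined", and we make no oligomer-binding claim.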